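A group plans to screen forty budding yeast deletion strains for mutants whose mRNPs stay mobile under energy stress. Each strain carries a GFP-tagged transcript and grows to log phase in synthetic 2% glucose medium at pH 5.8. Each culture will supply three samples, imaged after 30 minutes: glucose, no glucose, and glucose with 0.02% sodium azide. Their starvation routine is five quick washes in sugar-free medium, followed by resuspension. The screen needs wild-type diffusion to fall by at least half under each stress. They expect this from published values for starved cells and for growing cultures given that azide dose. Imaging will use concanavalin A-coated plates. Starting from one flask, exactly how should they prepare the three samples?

The two expected drops come from cells with different histories. One group lost its glucose, while the other was growing when azide arrived. Washing the whole flask and adding things back would look tidy, but the question is whether it preserves both treatments.

For starvation, one or two washes could leave enough sugar to delay the response. By five, carryover should be negligible, and more would only add handling. I would keep that routine. Imaging after only a few minutes could catch a transient loosening of the cytoplasm as polysomes disassemble, but thirty minutes gives the slowdown time to develop.

Azide is less forgiving. Your dose is about 3 millimolar, and cells fermenting glucose can make ATP without respiration, so the effect may depend partly on acidification. Azide enters mainly as its uncharged acid, with a pKa near 4.7. At pH 5.8 only about seven percent takes that form, against half at 4.7. Growing yeast acidify weakly buffered medium, so fresh medium could weaken the same nominal dose severalfold. Sugar-free washes would also add a brief starvation and refeeding. Either could shrink the wild-type response and make ordinary strains look like hits.

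Leaving the glucose samples unwashed does create a handling difference, but quick, gentle washes are unlikely to halve diffusion themselves. Concanavalin A is shared by all three samples, and half an hour should not exhaust the glucose in a log-phase culture.

I would therefore split the flask into three before any washing. Leave the first portion in its own medium, adding only water to match the azide volume. Add concentrated azide directly to the second, in its own medium, to 0.02%. Wash only the third five times in prewarmed sugar-free medium at pH 5.8 and resuspend it there. Plate each in its own liquid, and image thirty minutes after azide addition or the first wash. Harvest all strains at the same density, and confirm both drops in wild type before screening. I am confident in this preparation, though less sure that azide will clear your threshold.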